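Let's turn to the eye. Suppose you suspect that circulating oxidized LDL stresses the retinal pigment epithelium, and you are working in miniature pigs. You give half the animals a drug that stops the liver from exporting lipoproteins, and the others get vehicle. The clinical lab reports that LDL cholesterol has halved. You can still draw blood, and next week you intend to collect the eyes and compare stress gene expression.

Most of us would look at that cholesterol report, declare success and collect the eyes. But the pig is still oxidizing the LDL it has left. Relative to vehicle, total oxidized LDL is roughly LDL concentration multiplied by oxidation per unit of LDL. Halve one, double the other, and what have you removed? Nothing. You could see identical gene expression and abandon a perfectly good hypothesis.

Roughly that cancellation can happen in normal mice briefly given the secretion blocker 4APP. The evidence is slim, we don't know the cause, and pigs may behave differently. So here is how you find out.

First, draw blood straight into EDTA and antioxidants. Your cholesterol result has already done its job by showing that the drug acted.

Second, take the same volume of plasma from every pig and probe it with E06, an antibody to oxidized phospholipids, and with anti-apoB. Include standards of native and oxidized LDL.

Third, and please underline this, success means less oxidized LDL per milliliter. Set your threshold from the assay's precision and the differences among control pigs. Do report E06 divided by apoB, but keep it apart, because it tells you about the average particle.

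Fourth, get a second opinion from chemistry. Purify LDL by gel filtration, match the protein concentrations, measure 8-isoprostane or hydroperoxides, and do our multiplication.

Fifth, if the total hasn't budged, go after oxidation too. Mouse researchers can use animals lacking the oxidase Nox2. You would have to validate something suitable for pigs, and run drug against vehicle within each background, since reducing oxidation can change things by itself.

Finally, if the stress response falls, try putting the material back. Give oxidized or native LDL at equal apoB, checking that each native batch hasn't oxidized during handling. If you are right, only the oxidized form will bring the response back.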